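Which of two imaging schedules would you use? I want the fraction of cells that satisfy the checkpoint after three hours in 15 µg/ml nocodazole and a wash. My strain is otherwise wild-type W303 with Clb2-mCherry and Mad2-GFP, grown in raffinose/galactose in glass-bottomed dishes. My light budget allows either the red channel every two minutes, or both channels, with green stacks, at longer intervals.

Ask what the faster schedule would sharpen. It times an event that can occur either when a fault is cleared or when a dwindling alarm stops being obeyed, and extra precision can't tell you which. As kinetochores reattach, the few stragglers probably signal too weakly to prevent chance activation of APC/C. With red alone, those exits would inflate your fraction.

Use both channels. After this protocol, Clb2 destruction that runs to completion starts more often with Mad2 on kinetochores than without it. Slipping cells do tend to leave earlier, but timing won't classify them.

Start in G1 and collect roughly eleven green planes, 0.3 µm apart. Find where each cell's Clb2 begins its sustained fall, and score satisfaction only if Mad2 localization there is under 1.1 times the highest G1 value.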